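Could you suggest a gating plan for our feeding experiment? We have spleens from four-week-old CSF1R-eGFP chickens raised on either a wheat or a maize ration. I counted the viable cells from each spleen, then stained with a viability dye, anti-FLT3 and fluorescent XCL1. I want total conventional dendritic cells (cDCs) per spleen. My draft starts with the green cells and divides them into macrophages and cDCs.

Plot FLT3 against XCL1 binding on all live singlets, and count the FLT3-high XCR1-positive cluster as your total cDCs. Starting with green cells would lose roughly a fifth, because some cDCs show little or no eGFP despite carrying as much surface CSF1R as the rest. Divide the cluster's events by live singlet events, then multiply by that spleen's viable cell yield. Use eGFP only afterwards, to describe the cDCs. The size of the loss rests on limited evidence, so measure it in each bird instead of applying a fixed correction.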